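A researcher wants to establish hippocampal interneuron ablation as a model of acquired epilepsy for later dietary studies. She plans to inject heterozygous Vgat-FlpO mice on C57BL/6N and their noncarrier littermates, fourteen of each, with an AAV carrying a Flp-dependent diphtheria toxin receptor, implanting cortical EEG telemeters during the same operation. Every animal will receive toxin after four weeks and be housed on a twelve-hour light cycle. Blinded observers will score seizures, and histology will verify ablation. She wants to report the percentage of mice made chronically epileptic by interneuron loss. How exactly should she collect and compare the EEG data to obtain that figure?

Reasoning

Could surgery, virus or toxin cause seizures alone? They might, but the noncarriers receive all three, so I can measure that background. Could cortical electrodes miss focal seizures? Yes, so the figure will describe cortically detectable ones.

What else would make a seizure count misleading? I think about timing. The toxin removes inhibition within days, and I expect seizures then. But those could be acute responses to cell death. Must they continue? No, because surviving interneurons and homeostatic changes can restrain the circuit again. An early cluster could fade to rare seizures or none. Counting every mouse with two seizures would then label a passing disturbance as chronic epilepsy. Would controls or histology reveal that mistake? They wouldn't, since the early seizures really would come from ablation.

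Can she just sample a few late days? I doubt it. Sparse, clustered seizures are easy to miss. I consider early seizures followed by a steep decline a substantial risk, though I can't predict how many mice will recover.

If late seizures are sparse, would these same mice have had them anyway? Noncarriers cannot tell me. Only carriers have an insertion in the gene that packages GABA, which could weaken inhibition. Implanted Vgat-FlpO heterozygotes might therefore seize without any ablation. Subtracting the noncarrier percentage would count them as made epileptic, inflating her figure, and her diets might then be tested against an inherited susceptibility.

So she should randomize carriers to toxin or saline after identical virus and implant surgery. After two weeks of recovery, she should record continuous video EEG for the two weeks before dosing and eight weeks afterward, scoring each week separately. The main test is the change from baseline in seizure frequency, in toxin versus saline carriers.

Her figure is the percentage with recurrent seizures in weeks five through eight among toxin carriers, minus that among saline carriers. If carriers already seize at baseline, she should report the frequency change instead, and conclude at most that ablation worsened epilepsy.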